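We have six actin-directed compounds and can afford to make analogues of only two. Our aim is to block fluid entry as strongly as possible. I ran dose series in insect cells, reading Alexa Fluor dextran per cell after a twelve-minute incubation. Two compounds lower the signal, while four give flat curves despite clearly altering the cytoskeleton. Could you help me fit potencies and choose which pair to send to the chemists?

Hold off on ranking, because your flat curves may include the best entry blockers. Insect cells can release a substantial part of their dextran within minutes. A compound that blocks release along with entry, as Latrunculin A can, may look inactive at twelve minutes. Conversely, a lower late signal need not mean lower entry.

Rerun all six dose series with a 1-minute pulse of 1–2 mg/mL dextran, timing samples individually. Increase detection sensitivity or dye concentration if necessary, but keep the minute. At one active dose, add 3-, 5- and 10-minute pulses, always with 30 minutes of total compound exposure.

For release, preload untreated cells for about two hours, wash, and chase in each compound or vehicle, sampling closely for five minutes. Call the initial fractional loss per minute k. Check that your pulse is under 0.2/k and that early control uptake is roughly linear, since the right timing depends on your cells.

Fit potencies to the short-pulse data and choose from those, reporting effects on release separately.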